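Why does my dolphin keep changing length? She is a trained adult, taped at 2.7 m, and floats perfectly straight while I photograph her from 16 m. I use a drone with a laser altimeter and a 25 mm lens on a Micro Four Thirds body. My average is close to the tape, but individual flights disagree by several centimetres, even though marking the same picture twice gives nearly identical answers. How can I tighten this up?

Each estimate is made by multiplying pixel count by pixel pitch and laser height, then dividing by focal length. Marking a picture again reuses its height, so it cannot reveal height error. Tilt and faulty water returns can push that error to 0.3–0.4 m on a laser rated at 0.1 m, or about 2% of your altitude.

Try 45 m. Expect a similar average and two to three times better precision, though the evidence is limited enough that you should check.

Calibrate your lens, correct tilt if the laser is fixed, and smooth spurious readings. Photograph her in separate hovers at several heights H, and calculate the mean and standard deviation (CV) of relative error at each. Fit CV² = (s/H)² + (kpH/(fL))² + c² for height error s and constant variation c. Here k is your repeat-marking error in pixels, while pixel pitch p, focal length f and her length L are in metres. Fly near √(Lfs/(kp)), within permitted and tested heights, and confirm bias, spread and landmark visibility on later flights.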